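Dear colleague,

Anyone collecting mouse blood would assume that ice keeps it safe. Yet within a couple of hours most of its plasma arginine can vanish, probably converted to ornithine by arginase. An enzyme left with its substrate doesn't wait for the experimenter, and what remains can badly understate what was there.

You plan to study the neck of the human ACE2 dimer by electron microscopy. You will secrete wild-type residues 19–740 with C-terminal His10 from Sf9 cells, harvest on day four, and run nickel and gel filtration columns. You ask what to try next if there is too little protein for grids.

Your culture also leaves an enzyme with something to consume, so expect the original form to dwindle. Read your tag for arginine, and ACE2 itself for arginase. A meagre eluate could persuade you that the cells made little. Quick separation helps with blood, but you cannot separate this enzyme from its own tail.

ACE2 is a zinc carboxypeptidase, and probably trims away its tag before harvest. Blot the medium: strong anti-ACE2 with weak anti-His indicates that loss. Then switch to T371W, which blocks the pocket but preserves the dimer, giving about 10 mg/L. Don't add EDTA, which cuts that at least tenfold. Your neck study needs no catalysis, so the mutant should serve well.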